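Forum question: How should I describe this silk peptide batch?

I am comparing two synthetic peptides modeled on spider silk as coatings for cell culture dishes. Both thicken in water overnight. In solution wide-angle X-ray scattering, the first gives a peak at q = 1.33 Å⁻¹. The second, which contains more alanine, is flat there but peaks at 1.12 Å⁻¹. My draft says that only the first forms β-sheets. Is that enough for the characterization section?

Best answer: No, because both could be β-sheet fibrils. Using d = 2π/q, your spacings are 4.7 and 5.6 Å. Reflections depend on the whole lattice, so obliquely packed strands can keep their normal separation without giving the familiar peak. Your 5.6 Å spacing may be the distance between stacked sheets, even though it is below the usual 8–12 Å.

The deciding measurement is amide I infrared spectroscopy in D₂O. Remove trifluoroacetate first, and match the scattering sample's concentration, acidity, counterion and age. A strong, narrow band near 1620 cm⁻¹ supports β-sheets, even alongside a disordered component near 1650 cm⁻¹. Then look for fibrils by cryo-electron microscopy and small-angle scattering.

If you find both the band and fibrils, report differently packed β-sheets. Keep the stacking assignment tentative, since the evidence comes from few peptide families and testing it requires diffraction from aligned samples. If the band is absent, consider other conformations. For now, write: "The second peptide packs differently, possibly showing a sheet-stacking reflection, and β-sheets are not excluded."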